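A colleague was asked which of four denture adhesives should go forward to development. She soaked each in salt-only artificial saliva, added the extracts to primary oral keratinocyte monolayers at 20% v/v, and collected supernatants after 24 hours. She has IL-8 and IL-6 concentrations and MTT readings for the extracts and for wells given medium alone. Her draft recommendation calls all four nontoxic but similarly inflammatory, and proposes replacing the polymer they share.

The recommendation should wait, because the extracts also share their saliva. At 5–20%, even a protein-free recipe can raise IL-8 in these monolayers dose-dependently, by up to roughly 15-fold, with MTT unchanged. That could both incriminate the polymer and hide differences between adhesives.

She should first run adhesive-free saliva at 1, 2.5, 5, 10 and 20%, measuring both cytokines in supernatants neat, 1:5 and 1:25. Dividing each blank by the medium control gives the vehicle effect. She can then use the highest percentage that falls within a tolerance set beforehand from control variability.

If none passes, she should extract in medium or qualify three-dimensional tissue, which tends to show no consistent IL-8 rise. Recipe, percentage and model must be chosen together, since each cytokine can respond differently to each combination. The evidence on effect size is thin, so other donors need checking.

Once a known inflammatory stimulus gives a clear response in that vehicle, she can retest at constant saliva and rank the adhesives by extract divided by matched blank, reporting concentrations and vehicle effects alongside.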